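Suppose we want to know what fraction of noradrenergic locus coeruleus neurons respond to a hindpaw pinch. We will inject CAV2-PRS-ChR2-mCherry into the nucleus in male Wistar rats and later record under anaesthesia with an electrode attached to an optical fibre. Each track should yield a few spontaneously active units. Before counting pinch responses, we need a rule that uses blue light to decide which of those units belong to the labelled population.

Start with how light produces a spike. Treat the cell as a leaky membrane with resistance R and time constant τ, sitting a voltage D below threshold. A steady photocurrent I depolarizes it by

V(t) = IR(1 − exp(−t/τ)).

Provided IR exceeds D, it reaches threshold at

t = −τ ln(1 − D/(IR)).

A large current gives a short delay. As IR falls towards D, the delay grows and the voltage approaches threshold at a shallower slope, so noise shifts the spike time further. A test demanding prompt, precise spikes therefore selects for large currents.

Rat locus coeruleus cells follow this pattern in slices: those with large photocurrents fire within milliseconds, while those with small ones often need longer pulses and show more jitter. This probably explains why some units in anaesthetized rats need 0.1–1 s of light. Expect short-pulse criteria to discard a third to a half of light-excited units, an estimate based on few cells.

The pulse must therefore outlast the delay, which gives the procedure.

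1. Stain for dopamine β-hydroxylase to confirm that expression is confined to noradrenergic cells.
2. Find spontaneously firing units with large spikes lasting at least 1 ms.
3. Start with 1 s, 20 mW, 445 nm pulses and keep every unit whose firing rises above baseline. This is the step that saves the slow cells.
4. Test locking with 5–100 ms pulses and record the length each unit needs. Locking remains good positive evidence.
5. Treat a rate increase alone as provisional, because gap junctions, wider circuits or heating could also produce it.
6. Results differ between labs, so apply long pulses to slices from your preparation. Expect labelled cells to be excited and unlabelled neighbours not to be. If the neighbours are excited too, report slow responders separately.

With excitation confined to labelled cells, calculate the pinch-responsive fraction over the locked and provisionally tagged units together.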